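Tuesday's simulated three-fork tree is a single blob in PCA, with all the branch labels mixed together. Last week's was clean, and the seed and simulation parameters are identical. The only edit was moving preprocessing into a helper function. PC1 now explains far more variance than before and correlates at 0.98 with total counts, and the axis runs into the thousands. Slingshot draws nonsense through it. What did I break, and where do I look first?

Your helper is almost certainly passing raw counts to PCA. An axis in the thousands means the values are very unlikely to be logged, and the 0.98 correlation says library size hasn't been removed. Slingshot is just following sequencing depth.

Look first at the matrix on the line immediately before the PCA call. Log-normalized values should be mostly non-integer, with a maximum around 10 to 15 or below. If you see integers in the hundreds or thousands, the likeliest bug is that the normalized result gets discarded. R functions modify a local copy, so you need sce <- logNormCounts(sce) inside the helper, the object returned at the end, and sce <- preprocess(sce) in the caller.

If the returned object does contain sensible logcounts, PCA is reading the wrong assay, so name it explicitly and check for a leftover global variable holding the counts. If logcounts itself is huge, check for a dropped log step and for size factors that are missing or all equal to one.

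Rerun in a fresh session, recomputing variable genes, PCA and clusters before Slingshot. If it's still a blob, run last week's inline code and the helper on the same saved counts and compare each step with all.equal. Once it's fixed, add stopifnot(max(x) < 30) on the PCA input to catch a repeat.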